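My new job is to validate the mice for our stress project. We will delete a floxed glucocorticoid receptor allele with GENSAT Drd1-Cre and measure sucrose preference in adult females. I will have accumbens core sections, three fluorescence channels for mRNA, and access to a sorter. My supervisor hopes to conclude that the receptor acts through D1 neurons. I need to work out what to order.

Showing that D1 cells lose the message covers only half of that claim. D2 cells must also keep it. With floxed Sulf1, one GENSAT Drd1-Cre line pushes the signal below threshold in most neurons of both types in the adult male shell. That is known from one weak mRNA probe, and it is not established for females, the core or my gene. I will check for it here.

First, I need three conditional, three Cre-negative and three germline-null animals. Complete loss of this receptor is generally lethal around birth, so adult nulls are an obstacle. I will ask for late embryonic null tissue with matched controls, and state that it only approximates adult background. The adult Cre-negative females will still show me whether D2 signal falls.

Second, I will co-label the deleted exons, Drd1 and Drd2 in one run and have someone code the slides.

Third, I will set thresholds from controls and nulls, expecting some background. If they overlap, I will improve the assay before going on.

Fourth, I will score positive fractions and dots per cell in each population, since a one-dot rule could hide partial loss.

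Fifth, if D2 signal falls, I will quantify excision in sorted D2-only cells, allowing for a little D1 contamination, and check tail DNA for germline deletion. Cre might have acted during development, or D2 cells might be turning down an intact gene. That question is open even for Sulf1.

If excision is widespread without germline deletion, I will first try restricting deletion to adult D1 neurons. This is not a proven remedy, so it gets the same validation. If the DNA is largely intact, a different driver or timing may not help.

I will sign off on selectivity in the core only if D1 signal reaches background while D2 signal matches controls. If both fall, we will make no D1-only claim.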